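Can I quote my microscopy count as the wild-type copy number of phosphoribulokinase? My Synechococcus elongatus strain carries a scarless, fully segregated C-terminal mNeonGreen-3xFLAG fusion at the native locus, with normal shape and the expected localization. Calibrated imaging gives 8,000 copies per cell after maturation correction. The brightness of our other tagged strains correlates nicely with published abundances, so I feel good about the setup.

Quote about 16,000 as a provisional estimate. In S. elongatus, this tag tends to roughly halve protein abundance, even for Calvin cycle enzymes. Divide your count by the tagged-to-wild-type ratio, using 0.5 by default: 8,000 / 0.5 = 16,000. Calibration cannot recover protein that is absent, and correlation cannot reveal a loss shared across strains.

The evidence covers few proteins, so yours might be unaffected. To check, measure the ratio by mass spectrometry of matched tagged and wild-type lysates, using shared native peptides normalized to the bulk proteome.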